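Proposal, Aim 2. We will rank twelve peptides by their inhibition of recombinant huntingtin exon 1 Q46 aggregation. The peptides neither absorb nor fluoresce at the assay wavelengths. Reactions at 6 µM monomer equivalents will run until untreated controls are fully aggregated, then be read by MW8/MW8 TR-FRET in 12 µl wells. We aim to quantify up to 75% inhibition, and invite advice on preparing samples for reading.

Review. Optical interference is the standard objection to such screens, but these peptides' spectra dispose of it.

My concern is that success means less target, in an assay with no separation step. Detection based on adjacent labels tends to fail while appreciable target remains, probably because the unbound labels mask weak signals. Here the best inhibitors would vanish first. With controls diluted to 60 nM, half inhibition and complete inhibition could look identical. At 10 nM, even the controls would probably be blank.

The proposal should state that MW8/MW8 TR-FRET detects these aggregates only above roughly 40 nM, over about two log units. I suggest a tenfold overall dilution to 600 nM, leaving 150 nM at 75% inhibition. Dilute each reaction fivefold, then combine 6 µl with 6 µl mix containing 2 ng MW8-terbium and 20 ng MW8-d2.

The evidence for that limit is narrow, so titrate control aggregates twofold from a few micromolar to about 20 nM before fixing the dilution. Should you later need to rank nearly complete inhibitors, use washed electrochemiluminescence, where this pair is sensitive to picomolar amounts.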